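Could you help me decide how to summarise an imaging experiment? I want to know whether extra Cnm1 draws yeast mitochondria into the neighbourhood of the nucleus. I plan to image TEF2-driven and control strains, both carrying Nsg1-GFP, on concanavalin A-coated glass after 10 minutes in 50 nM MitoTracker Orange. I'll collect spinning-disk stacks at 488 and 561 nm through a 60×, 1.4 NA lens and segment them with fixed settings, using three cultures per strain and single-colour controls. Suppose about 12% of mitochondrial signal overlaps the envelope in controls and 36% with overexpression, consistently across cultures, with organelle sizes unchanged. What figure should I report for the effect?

Overlap measurements are easiest to interpret in large, flat cells, where organelles are well separated compared with the optical blur. A yeast cell is only about 5 µm across, with a nucleus of about 2 µm, and your resolution is roughly 0.25 µm laterally and 0.6–0.8 µm axially. Some mitochondria will therefore overlap the envelope by chance, and membranes 20 nm apart will look much like those 200 nm apart. That would matter for measuring contact area, but you are asking about neighbourhood, which is the scale these optics report. Chance overlap is present in both strains, and with organelle sizes and segmentation unchanged, there is no evident reason for it to triple.

The method also relies on the dye representing mitochondria comparably in both strains. MitoTracker Orange uptake depends on membrane potential, so overexpression could alter the staining. However, a uniform change largely cancels in a fraction of total signal. To turn 12% into 36% without any movement, perinuclear mitochondria would have to become about four times brighter relative to the rest. That is unlikely, and it would be conspicuous in your stacks. Your single-colour controls cover bleed-through.

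I'd report that Cnm1 overexpression increased the fraction of mitochondrial signal overlapping the nuclear envelope from 12% to 36%, a threefold rise, or 24 percentage points. Show the three culture means per strain, with a confidence interval for the difference calculated from those means. Describe the result as increased mitochondrial proximity to the nucleus at light-microscope resolution, which directly supports the idea that extra Cnm1 draws mitochondria into its neighbourhood.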